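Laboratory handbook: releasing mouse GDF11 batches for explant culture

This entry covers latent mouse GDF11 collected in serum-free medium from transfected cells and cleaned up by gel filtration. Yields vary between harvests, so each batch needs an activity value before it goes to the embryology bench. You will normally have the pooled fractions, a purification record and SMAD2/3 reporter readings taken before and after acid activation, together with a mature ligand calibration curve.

Assign the batch only the activity that GASP1 blocks. Gel filtration leaves host proteins behind, and any that acid activates can mimic GDF11 in both latency and dose response.

1. **Prepare a matched mock.** Process empty-vector medium with the same starting volume, fractions and concentration factor, so that it carries comparable host material.

2. **Activate batch, mock and buffer together.** Use pH 2.5 for one hour, neutralize and retain untreated portions. The mock must see acid because latent background is otherwise invisible.

3. **Run non-saturating dilutions with and without 100 nM GASP1.** Include a comparable dose of mature standard to demonstrate complete blockade. Do not substitute follistatin or receptor kinase inhibitors, which also suppress other ligands.

4. **Calibrate against mature GDF11.** GASP1 also blocks GDF8, but the two can differ severalfold in potency, so their standards are not interchangeable.

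5. **Convert to concentrations, then subtract.** Batch activity equals the dilution factor times the difference between equivalents without and with GASP1. Subtracting raw light readings fails because the curve bends.

6. **Test additivity.** The subtraction depends on it, so require consistent answers across dilutions and recovery of standard spiked into activated mock.

7. **Account for the remainder.** GASP1-resistant activity should approximate the activated mock. An active mock with inactive buffer points to the medium. Send the batch for further purification if background makes up most of its signal.

8. **Confirm by proteolysis.** Add latent material to reporter cells transfected with TLL2 the day before, with mock, GASP1 and no-TLL2 wells. This tolloid protease activates the complex without acid, although its efficiency may differ.

9. **Record GASP1-sensitive mature GDF11 equivalents.** Avoid writing "mass released", because active ligand may retain its prodomain.

The background has been little studied, and latent TGFβ is only a suspected source. It may be a minor share in good harvests, but measure it every time, particularly when yields are low.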